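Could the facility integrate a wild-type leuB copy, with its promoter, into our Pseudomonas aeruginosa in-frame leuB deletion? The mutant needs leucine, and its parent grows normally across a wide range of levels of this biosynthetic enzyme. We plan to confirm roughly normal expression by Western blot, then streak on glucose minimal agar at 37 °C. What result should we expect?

Your plan resembles one in which expression promises too much. A protein can be plentiful and still miss some finer requirement of its job. In this species, parB integrants can have normal-looking ParA and ParB yet remain defective in segregation and motility, so we test those mutations by restoring the native locus. The cause is unknown, though sensitivity to dosage and balance is the likely explanation.

For a small, unseen difference in expression to spoil your rescue, growth would have to depend on a precise amount of enzyme. You tell us that it tolerates a wide range, which is just where ordinary complementation is appropriate. We will integrate the copy as requested. Streak it beside the parent and mutant, and expect growth without leucine.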